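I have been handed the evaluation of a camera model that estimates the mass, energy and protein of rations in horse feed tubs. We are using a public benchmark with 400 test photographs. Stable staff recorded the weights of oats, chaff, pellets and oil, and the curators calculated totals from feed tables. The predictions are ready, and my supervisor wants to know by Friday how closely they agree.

I should leave the predictions closed until I trust those totals. Suppose one tub is listed 10 kg too heavy. That adds about 10,000/400 = 25 g to mean absolute error (MAE), but takes a residual SD of 100 g to sqrt(100² + 10,000²/400), roughly 510 g. I would be blaming the camera for someone's typing.

So I will first tabulate quartiles, SDs and extremes for each target in every split. Then I will compare each feed with normal portions and check that the parts add up. Oil needs attention, since a bad entry could inflate energy while the stated tub mass looks ordinary.

For flagged tubs, I will open the photographs. A big ration that is really there stays. A demonstrable decimal slip gets fixed, with mass and all nutrients recalculated. Irreparable records leave the corrected set, and everything goes in my log.

Friday's table will score identical predictions against both published and corrected labels, with counts of fixes and exclusions. Using d = prediction − reference, it will show MAE = mean(|d|) and agreement limits of mean(d) ± 1.96 × SD(d). If I find nothing wrong, one scoring will do.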